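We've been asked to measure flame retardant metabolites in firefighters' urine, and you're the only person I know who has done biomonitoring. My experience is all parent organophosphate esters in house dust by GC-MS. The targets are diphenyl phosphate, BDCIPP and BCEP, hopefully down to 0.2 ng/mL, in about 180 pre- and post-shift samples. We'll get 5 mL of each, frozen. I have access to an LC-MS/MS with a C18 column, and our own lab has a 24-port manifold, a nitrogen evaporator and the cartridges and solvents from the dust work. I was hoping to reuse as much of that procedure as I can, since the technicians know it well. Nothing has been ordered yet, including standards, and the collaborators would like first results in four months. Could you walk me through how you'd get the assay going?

I'd use weak anion exchange SPE and negative electrospray LC-MS/MS. Your manifold and evaporator carry over, but these acidic diesters need a different extraction. If your dust method uses Oasis HLB with ethyl acetate, it can lose much of the diphenyl phosphate, possibly through incomplete elution. Order the cartridges now, with all three standards, their deuterated analogues and NIST SRM 3673 urine.

Spike 2 mL urine with internal standards, buffer to pH 5 and deconjugate overnight with glucuronidase/sulfatase. Load onto conditioned 60 mg cartridges, wash with water, and elute with 2 mL of 5% ammonium hydroxide in methanol. Evaporate, reconstitute in 200 µL of 5% methanol and run an ammonium acetate/methanol gradient. Before setting spike levels, check each diester's recovery by comparing urine spiked before and after extraction.

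Test BCEP first, since poor retention and suppression may put 0.2 ng/mL beyond C18. HILIC is the fallback.

Allow one month for procurement, two for development and validation, and one for samples. Batch shift pairs together, include blanks and measure specific gravity.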